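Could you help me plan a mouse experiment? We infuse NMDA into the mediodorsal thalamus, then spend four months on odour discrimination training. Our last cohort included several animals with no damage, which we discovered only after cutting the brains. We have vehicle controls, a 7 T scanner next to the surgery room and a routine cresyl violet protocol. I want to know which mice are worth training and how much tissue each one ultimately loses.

Scan one hour after infusion to choose the mice, and use NeuN to measure their lesions.

1. Collect T2-weighted images. In rats at 7 T, the bright oedema is already distinct and at its largest by then, while vehicle leaves almost none.
2. Confirm needle placement and multiply the summed bright areas by slice spacing. Little or no signal means probable failure. This volume averages roughly five times the eventual lesion, with too much individual variation to correct.
3. After training, immunostain 40 µm sections for NeuN. From a random start, trace the neuron-free zone, including scar, on every fourth section. Multiply the summed area by 0.16 mm.

The stain matters greatly. Cresyl violet also colours the glia filling the lesion, so tracing at low magnification can miss about half the damage, and more after months.

The evidence comes from rat midline thalamus, and results elsewhere are mixed. Before excluding any mice, compare pilot scans, including vehicle controls, with both stains to establish your own timing and cutoff.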